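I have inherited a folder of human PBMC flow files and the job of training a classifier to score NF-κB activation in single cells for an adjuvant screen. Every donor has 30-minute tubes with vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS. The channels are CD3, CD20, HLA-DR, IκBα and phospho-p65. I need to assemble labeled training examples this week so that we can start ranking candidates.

The ranking will depend mostly on my labels. I could split the PMA-treated T cells into responders and nonresponders, reasoning that they received no ionomycin. But that would cut one responding population in two. Early NF-κB signaling follows protein kinase C activation even without the second stimulus used for cytokines, so PMA reaches virtually all T cells.

I will gate lineages first and center each marker on that donor's matching vehicle. Vehicle cells get the resting label. All PMA-treated T and B cells get the activated label. Activated monocytes must come from LPS, because PMA gives them no robust shift at this time. Lymphocytes from the LPS tube do not belong among the positives.

Support for these patterns is limited to a handful of donors, so I will inspect every overlay for falling IκBα and rising phospho-p65. Tails overlapping vehicle keep their labels. If a sizable T cell peak has not moved, I will withhold that run and ask about the reagent, incubation temperature and fixation. Finally, I will test on held-out donors.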